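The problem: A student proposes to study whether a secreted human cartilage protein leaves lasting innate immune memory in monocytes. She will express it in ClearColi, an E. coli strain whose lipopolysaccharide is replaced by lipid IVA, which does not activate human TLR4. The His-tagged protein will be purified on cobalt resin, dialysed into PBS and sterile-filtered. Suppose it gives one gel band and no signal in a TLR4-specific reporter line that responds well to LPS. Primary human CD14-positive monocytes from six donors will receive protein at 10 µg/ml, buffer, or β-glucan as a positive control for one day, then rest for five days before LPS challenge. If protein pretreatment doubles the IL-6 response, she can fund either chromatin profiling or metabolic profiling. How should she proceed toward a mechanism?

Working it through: A doubled IL-6 reading would show that something in the protein tube changed the cultures six days earlier. Before buying a mechanism, she needs that something to be the cartilage protein, so it is worth tracing what else travels from the bacteria to the well.

Ordinary endotoxin is the usual suspect, but the strain and the negative reporter together make it unlikely. Residual lipid IVA is known to antagonise human TLR4, yet carryover should weaken the LPS response, so it explains a doubling poorly. Filtration removes live bacteria, and dialysis removes most imidazole and free cobalt. Donor variation is handled by testing each donor against their own buffer control.

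However, ClearColi still makes lipoproteins and peptidoglycan. These can accompany a His-tagged protein through a single column, remain bound or aggregated during dialysis, and pass a sterile filter. Monocytes detect them through TLR2 and NOD2, and stimulation of those receptors is known to alter later cytokine responses, upward or downward depending on ligand and dose. At 10 µg/ml protein, contamination of just 0.1% supplies 10 ng/ml, which can be active while invisible on a gel. A TLR4-specific reporter would miss it, buffer contains none of it, and β-glucan shows only that the cells can be trained.

Would either profiling method expose the mistake? Probably not, because a contaminant could induce real training, with the same increased glycolysis and activating histone marks she hopes to find. An empty-vector preparation would help, but could come out clean if the protein itself carries the bacterial material along. Blocking TLR2 would also be ambiguous, since a cartilage protein might really use that receptor. Changing the source separates the explanations better.

I cannot say that contamination is responsible, but I am confident the present design cannot exclude it. She should hold the profiling money and repeat the experiment with the protein made in mammalian cells, alongside her bacterial preparation in the same donors. If the doubling carries over, she should fund chromatin profiling, which more directly addresses what persists after the stimulus has gone.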